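## Residual core 1 after a chaperone knockout

Knocking out an enzyme's chaperone does not guarantee that the enzyme's product disappears. COSMC is the chaperone for C1GALT1, the synthase that extends the O-glycan Tn (a single GalNAc) into core 1 (Gal-GalNAc). Yet mass spectrometry (MS) finds minor glycopeptides assigned as core 1 on a secreted MUC1 reporter from COSMC-knockout HEK293 cells engineered to make core 3, another extension of Tn. An ELISA with the core 1-binding lectin peanut agglutinin (PNA) appears to miss them.

The likely reason is residual C1GALT1 activity, possibly because some of the enzyme folds without COSMC. Misassignment also remains possible, because galactosylated core 3 weighs the same as core 1 plus a separate Tn on the same peptide.

## Why a Tn-only search can mislead

It is tempting to trust a confirmed knockout and a negative ELISA, and leave core 1 out of the MS search. However, an ELISA says nothing about amounts below its detection limit, and a closed database search cannot identify a modification it does not allow. The output will look free of core 1 whether or not the sample is. Enriching with the Tn-binding lectin VVA can add to this blind spot, whereas the lectin Jacalin binds both structures.

Allow Hex1HexNAc1 (core 1) alongside HexNAc (Tn) and any other expected glycans as variable modifications on serine and threonine. The standard monoisotopic additions are 365.1322 Da for core 1 and 203.0794 Da for Tn. Use electron-transfer fragmentation to place Hex1HexNAc1 on a single residue before calling it core 1.

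## Checking your own cells

Evidence in plain COSMC knockouts is thin, and the effect isn't established for other proteins or cell types. Results also differ between labs, so check your own material.

Express one tagged protein in COSMC and C1GALT1 knockouts without core 3 engineering, then purify by the tag, desialylate, digest and analyze both side by side by LC-MS/MS. Site-localized Hex1HexNAc1 above the C1GALT1-knockout background indicates residual core 1.

## Choosing between COSMC and C1GALT1

A COSMC knockout is fine when a little core 1 would not change your conclusion. When core 1 must be absent, knocking out C1GALT1 is a workable route because it removes the synthase itself, and you should verify the product by MS. By default, treat core 1 as possible in COSMC-knockout material and search for Hex1HexNAc1 alongside Tn, even when the PNA ELISA is negative.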